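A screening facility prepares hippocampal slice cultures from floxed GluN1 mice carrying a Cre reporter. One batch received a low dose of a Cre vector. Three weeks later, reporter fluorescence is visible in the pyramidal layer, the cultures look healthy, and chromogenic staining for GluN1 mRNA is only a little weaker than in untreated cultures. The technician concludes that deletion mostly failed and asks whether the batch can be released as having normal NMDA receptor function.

Question 1. The usual check is to compare stain intensity, which can badly underestimate deletion. Why does it fall short?

Answer. Each neuron recombines separately, so cells without receptors can lie among normal ones. The color reaction is nonlinear, and in a crowded layer the expressing cells probably hide the others. Nearly normal staining can coexist with absent NMDA currents in around half the neurons, just as normal behavior can in an animal. Fluorescence cannot settle the matter either, since the reporter needs one recombination event and receptor loss needs two.

Question 2. What should the technician measure?

Answer. The technician should classify individual neurons by their currents, since a group average confuses complete loss in some cells with partial loss in all. Use the reporter to locate exposed subfields and layers, then sample each at the intended age of use, without favoring fluorescent cells. Include cultures from several animals and floxed controls without Cre.

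Record spontaneous excitatory currents near −77 mV in a magnesium-free bath with 15 µM glycine and GABA receptor blockers. Apply 20 µM NBQX. A positive neuron keeps slow events that disappear with 50 µM D-AP5. A negative neuron has only fast events, all removed by NBQX.

Confirm that virtually all controls are positive and that negatives had clear synaptic activity beforehand. Their twenty largest events over two minutes should show faster rise and decay.

Question 3. How should the result be reported?

Answer. Give negative cells divided by tested cells, the donor count, and an exact binomial interval, accounting for cells that share a donor. For expected fraction p and margin d, plan on 3.84p(1−p)/d² independent cells, or 96 for p = 0.5 and d = 0.1. The result concerns synaptic receptors. The figure of one half rests on little evidence and does not predict this batch. Without recordings, label it "slightly reduced mRNA signal; substantial mosaic receptor loss possible but untested."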